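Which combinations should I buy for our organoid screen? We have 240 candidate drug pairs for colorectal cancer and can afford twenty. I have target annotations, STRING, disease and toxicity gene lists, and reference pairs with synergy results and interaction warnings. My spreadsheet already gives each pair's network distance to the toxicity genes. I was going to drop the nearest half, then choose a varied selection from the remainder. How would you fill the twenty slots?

Restore the half you dropped, because it may hold your best candidates. Raw shortest-path separation tends to put synergistic, warning-free pairs nearer to toxicity genes, as well as disease genes, than antagonistic, flagged pairs.

Rebuild the shortlist by propagation. On STRING edges above 400, iterate p ← 0.5Wp + 0.5p₀ to convergence, with W the normalized adjacency matrix and p₀ spread evenly over the pooled targets. Rank the non-target genes, retain those above the curve's elbow, and obtain normalized scores by positive-tailed, preranked enrichment against sets of 5–500 genes.

Within training folds of your references, select disease sets that score higher in synergistic pairs and toxicity sets that score higher in adverse pairs, and tune cutoffs for balanced accuracy. Heart and nerve toxicity sets may remain inverted and fail this selection. Give +1 for exceeding a disease cutoff and −1 otherwise, reversing the signs for toxicity. Average within categories, then between them.

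Buy a varied twenty from the highest positive scorers. Reserve money for toxicity assays, since roughly half of adverse pairs could slip through.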